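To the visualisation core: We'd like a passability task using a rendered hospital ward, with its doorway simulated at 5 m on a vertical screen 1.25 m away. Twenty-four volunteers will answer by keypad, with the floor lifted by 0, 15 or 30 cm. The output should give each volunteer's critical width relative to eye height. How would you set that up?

Thanks for the specification. "Relative to eye height" could mean the value in our software or the value your volunteer experiences. When an analysis treats a programmed quantity as a perceived one, their disagreement gets attributed to the behaviour under study.

In displayed rooms, people can place their eye level substantially above or below the vanishing point, and raise it when the floor goes up. The cause hasn't been established. Your 30 cm lift might register as only about 15 to 22 cm, so subtracting all of it would push the ratio upward and could resemble a breakdown of scaling.

We suggest ending the session with an adjustment task, without moving the volunteer. All three wards will reappear in random order with a 90 cm doorway, along with a blank screen to reveal general bias. Each person will move a thin line to perceived eye level eight times per scene, half from each edge.

At your distances, subjective eye height is four times the on-screen gap between that condition's doorway base and the mean setting. We'll log the offset from the vanishing point separately, and export critical width divided by both subjective and geometric height. Please publish the two together, because evidence for subjective scaling is still thin.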